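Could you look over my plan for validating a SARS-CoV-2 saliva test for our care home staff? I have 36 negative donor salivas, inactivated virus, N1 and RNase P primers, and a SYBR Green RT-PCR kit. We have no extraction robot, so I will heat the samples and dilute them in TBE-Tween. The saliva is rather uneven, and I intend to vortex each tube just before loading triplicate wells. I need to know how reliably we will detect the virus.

A quick run done that way could blame the assay for misses caused by your last vortex. Resuspended debris can add several cycles to the Ct, probably through inhibition, and push positives past the cutoff. Reports from different labs conflict, so build a comparison into your validation.

1. Set the cutoff from your standard curve and detection limit.
2. Spike each saliva separately at about a million copies per mL. Pooling would hide donor differences.
3. Heat at 95 °C for 30 minutes, cool, add one volume of 2× TBE-Tween, mix and split in two.
4. Leave one portion upright at room temperature for at least five minutes. Add 5 µL of its supernatant to 15 µL of master mix, never remixing between wells.
5. Load the other portion freshly vortexed.
6. Compare detection rates and the delay, which is observed minus expected Ct. At full efficiency, apparent fold loss is 2 raised to that delay.

Even settled samples can lose N1 while RNase P looks normal. Plan on extraction or a swab whenever a spike fails or a negative worker seems infected.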